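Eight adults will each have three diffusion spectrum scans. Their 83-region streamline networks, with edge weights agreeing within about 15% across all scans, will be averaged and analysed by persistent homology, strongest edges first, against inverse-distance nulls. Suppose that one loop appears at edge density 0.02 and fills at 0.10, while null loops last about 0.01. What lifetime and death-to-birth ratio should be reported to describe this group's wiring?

Lifetime is the death density minus the birth density, so it is 0.10 − 0.02 = 0.08, and the death-to-birth ratio is 0.10/0.02 = 5. With 83 regions there are 3,403 possible edges, so the loop closes at about the 68th strongest edge and fills at about the 340th.

Could averaging have created a loop that typical individuals lack? That would require a few scans with weights extreme enough to reorder the edges substantially, or subjects with quite different strong connections. Here all 24 scans agree within about 15%, so none can dominate the mean. Streamline weights typically span orders of magnitude, and variation this small will swap edges of similar rank, shifting birth and death a little. It is very unlikely to close a gap of roughly 270 ranks. The averaged loop is therefore a fair description of these participants' networks.

Report a lifetime of 0.08 in edge density, about eight times that of the null loops, and a death-to-birth ratio of 5.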